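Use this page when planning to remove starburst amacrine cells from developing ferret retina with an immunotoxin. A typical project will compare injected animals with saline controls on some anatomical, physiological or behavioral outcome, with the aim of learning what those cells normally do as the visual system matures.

1. Reserve sections from both groups. Selective antibody staining and good ganglion cell survival do not demonstrate a selective lesion.
2. Include calbindin and calretinin with ChAT, Brn3a and recoverin. In central retina, Ferret VAChT-SAP given on postnatal days 9 and 10 depletes horizontal cells as badly as starburst cells, which the last three markers miss.
3. Count every layer at matched eccentricity. Position identifies horizontal cells, which line the inner nuclear layer's outer margin.
4. Counts cannot assign cause, so name the treatment as responsible for the phenotype in your report.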